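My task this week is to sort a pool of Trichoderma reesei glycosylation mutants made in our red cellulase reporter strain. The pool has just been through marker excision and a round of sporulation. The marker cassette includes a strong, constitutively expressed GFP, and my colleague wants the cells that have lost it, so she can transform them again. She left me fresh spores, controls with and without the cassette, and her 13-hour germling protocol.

I will set the GFP-negative gate with both controls and sort 13-hour germlings as usual. If I were ranking glycosylation mutants by secretion, I would consider days of induction followed by protoplasting, because their advantages can stay hidden while secretion is light. But I am scoring loss of a constitutive marker, which already shows in young germlings whatever their secretory load. I will use scatter to exclude debris and ungerminated spores, collect the nongreen germlings, and confirm excision by PCR once they have grown.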